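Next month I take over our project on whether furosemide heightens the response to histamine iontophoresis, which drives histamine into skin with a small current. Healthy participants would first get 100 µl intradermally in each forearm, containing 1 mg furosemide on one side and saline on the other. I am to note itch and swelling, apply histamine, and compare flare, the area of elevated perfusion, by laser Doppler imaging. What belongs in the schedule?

I need a session with no histamine. Furosemide at this dose approximately doubles the saline flare in healthy forearms while causing neither itch nor swelling, so my bedside notes would miss it and I would credit the extra area to histamine. Not every lab gets the same result, which means I need our own figure.

I'll give a few participants just the two injections, scanning 25 cm² beforehand and each minute for ten minutes. At each site I'll measure the connected area around the puncture that exceeds the baseline pixel mean by over two standard deviations. Then I'll take furosemide minus saline for each person, recruiting more people if the answer is blurry.

Closely matching flares, free of itch and swelling, would let me keep the original schedule. Otherwise, my first attempt will be to run both solutions with and without histamine, and subtract the gap without it from the gap with it. Since areas can overlap, a remainder near zero would leave sensitisation open. I'll argue for heightened responsiveness only if the remainder is clearly positive.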